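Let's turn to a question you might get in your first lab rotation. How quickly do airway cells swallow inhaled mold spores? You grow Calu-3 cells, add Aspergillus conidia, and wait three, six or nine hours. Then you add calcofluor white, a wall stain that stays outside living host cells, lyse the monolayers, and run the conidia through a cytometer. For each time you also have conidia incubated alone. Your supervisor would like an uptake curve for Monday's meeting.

Each reading on that cytometer arises from two things: whether dye reached the conidium, and how much dye its wall could bind. We would like to blame every faint signal on the first. But epithelial cells can damp down the metabolism of conidia that remain outside them, and those conidia stain poorly. The likely reason, still unproven, is arrested germination.

Now think about your reference wells. Those conidia develop freely and become bright. They are the right age but in the wrong state. Draw your gate from them, and you can get nearly complete apparent uptake before entry has even begun. Any formula built on those wells carries the same mistake.

So we build the curve from location. First, stain every conidium before infection. Calcofluor will do, since now it is just a marker. Use the same serum conditions throughout, because serum weakens staining too. Second, at each time, fix the cells and give them 30 minutes in fluorescent wheat germ agglutinin at 5 µg/mL to show their membranes. Third, record confocal z-stacks through their entire thickness. Why a stack? In one slice, a spore resting on a cell can seem buried in it. Fourth, look from the side, and accept only spores that are entirely within the cell outline.

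Classify 100 to 200 cell-associated conidia in each of three wells, and do the whole experiment three times independently. Divide the internal count by internal plus surface-bound, then multiply by 100. Your answer describes only the conidia that stayed after washing. Run macrophages too, expecting around seven in ten or more inside by one hour.

Could the cytometer ever be right? Yes, and the evidence against it comes from a narrow range of cultures. But first show me two distinct populations, bright external conidia in coculture, and agreement with stacks, including before uptake starts.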